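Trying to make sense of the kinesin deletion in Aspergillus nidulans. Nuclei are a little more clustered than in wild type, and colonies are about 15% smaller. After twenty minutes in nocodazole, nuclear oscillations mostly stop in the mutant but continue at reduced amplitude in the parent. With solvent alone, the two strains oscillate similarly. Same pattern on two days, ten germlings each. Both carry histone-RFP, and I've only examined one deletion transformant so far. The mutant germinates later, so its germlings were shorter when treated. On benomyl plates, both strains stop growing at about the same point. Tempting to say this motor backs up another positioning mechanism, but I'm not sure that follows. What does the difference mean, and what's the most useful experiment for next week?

The mutant's oscillations look more sensitive to nocodazole, but that doesn't yet show a backup mechanism. My first suspect is germling length, since shorter cells may differ in nuclear movement and drug response. Next, the deletion may make microtubules easier to depolymerize, or movement may depend on this kinesin when few remain. The parent may simply be moving nuclei on bundles that survived the drug. Similar benomyl endpoints don't exclude these, because growth over days is a different readout. An unrelated mutation also remains possible with one transformant.

Next week, repeat the treatment with germlings matched for length and nuclear number, inoculating the mutant earlier. Include solvent controls and, if available, a second verified transformant. Film the same cells before and after treatment, aiming for twenty per condition on each of three days. Score amplitude blind, exclude mitotic cells, and treat days as your replicates. First, plot your existing amplitudes against length, which may already be revealing.

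If matching removes the difference, it was probably developmental stage. If it persists, compare microtubules by immunofluorescence or GFP-tubulin. Fewer surviving in the mutant suggests altered stability, while similar arrays with less movement suggest a role in force generation. If bundles remain, titrate nocodazole upward with matched DMSO. Rapid clearance can take about 350 µM in Podospora, but that may not hold in Aspergillus, so check tubulin at twenty minutes. If the transformants disagree, backcross or complement.

The clustering and smaller colonies fit a modest positioning role. To test backup directly, you would then combine the deletion with a conditional dynein allele, such as nudA1, at semipermissive temperature.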